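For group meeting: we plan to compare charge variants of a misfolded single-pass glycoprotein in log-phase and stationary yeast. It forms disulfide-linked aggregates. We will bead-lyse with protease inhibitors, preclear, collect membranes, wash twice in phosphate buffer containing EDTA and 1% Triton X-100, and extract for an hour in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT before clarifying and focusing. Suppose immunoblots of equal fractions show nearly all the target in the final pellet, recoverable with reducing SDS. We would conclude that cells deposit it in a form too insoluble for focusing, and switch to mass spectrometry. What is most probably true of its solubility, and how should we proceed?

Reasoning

The blot would show that the protein is insoluble at the end of the preparation, while the conclusion concerns its state in the cell. The intervening steps therefore matter. Proteolysis and loss into the washes are poor explanations, since nearly all the target is recovered. Trapping in unbroken cells should be small after preclearing. Disulfides could form during lysis, but an hour in 75 mM DTT with strong denaturants should reduce most accessible ones.

The Triton washes are more suspect. They remove lipids and neighboring membrane proteins while the target is still crosslinked and no denaturant is present. An aggregate of a single-pass protein carries many transmembrane segments, previously separated and shielded by the bilayer. Stripping that bilayer and repeatedly pelleting the residue could let these segments and the misfolded domains pack into a tighter mass. Urea and CHAPS may be unable to reopen it, even if they could have dissolved the original material, whereas reducing SDS would succeed.

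CHAPS might instead be inadequate for this protein in any state, and the proposed blot cannot distinguish that possibility. However, a glycoprotein with only one membrane span is a reasonable candidate for urea and thiourea extraction once reduced. On balance, the insolubility is more likely acquired or worsened during washing, although that remains an inference held with moderate confidence.

The switch to mass spectrometry should wait. The Triton washes should be omitted and fresh membranes extracted directly in the same urea, thiourea, CHAPS and DTT mixture, with a washed aliquot alongside for comparison. Equal fractions of supernatant and pellet should be blotted for both growth phases, since unequal recovery could distort the charge comparison. If direct extraction releases most of the target, as expected, focusing can proceed with that extract.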